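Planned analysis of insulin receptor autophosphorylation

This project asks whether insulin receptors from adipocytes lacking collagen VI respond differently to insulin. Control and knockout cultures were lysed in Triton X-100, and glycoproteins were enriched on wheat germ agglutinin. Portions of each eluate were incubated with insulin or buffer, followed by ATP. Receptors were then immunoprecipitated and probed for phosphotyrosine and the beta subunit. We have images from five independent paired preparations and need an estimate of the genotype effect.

Choice of denominator: When intact cells are stimulated, insulin can bind only the receptors facing the medium. A matrix knockout may alter that population with no change in overall expression, and phosphorylation should then be reported per surface receptor as well as per total receptor. In this design, the membranes were dissolved before insulin was added. Receptors from the cell surface and the interior had the same exposure to hormone, so their former location cannot restrict access. We will normalize to precipitated receptor in the standard way. Dividing by surface abundance would introduce an error here.

Image review: First, we will exclude saturated exposures and verify that paired samples had the same insulin concentration, ATP concentration and reaction time. Any exclusions will be recorded before the genotype labels are revealed.

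Quantification: Second, we will measure background-corrected phosphotyrosine at the position of the mature beta subunit and divide it by the beta subunit signal from the same precipitate. This accounts for differences in receptor recovery. Third, we will take the insulin value minus the buffer value as each preparation's response. Any technical duplicates will be averaged at this stage.

Comparison: Fourth, each knockout response will be expressed as a proportion of the control processed alongside it. Fifth, we will apply a two-sided, one-sample t test to the five log proportions, testing against zero. The independent preparation is the unit of replication.

Presentation: Finally, we will display all five pairs, the geometric mean proportion and its 95% confidence limits, with buffer-only values in an adjacent panel.

Interpretation: A reproducible difference will indicate that the extracted receptors differ in insulin-stimulated autophosphorylation. Similar responses with tight limits will indicate that this property is preserved under the assay conditions. Either conclusion will be stated for solubilized receptor, which is the material tested.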